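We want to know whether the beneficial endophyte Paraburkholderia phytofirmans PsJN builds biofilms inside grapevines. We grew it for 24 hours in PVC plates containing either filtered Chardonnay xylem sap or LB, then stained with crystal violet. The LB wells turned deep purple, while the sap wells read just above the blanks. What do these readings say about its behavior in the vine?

A cell contributes stain only if it survives washing, so roughly:

Signal = background + constant × cells grown × fraction retained.

Retention depends on liquid and surface together. In a vine, sap meets cellulose-rich walls. On bare plastic, retention in sap can approach zero even when retention in LB is high. Multiplying the cells then achieves little, so vary the surface first.

Couple dopamine to carboxymethyl cellulose using DMTMM, dialyze and freeze-dry. Dissolve at 20 mg/mL in water, add 20 µL of 1 M NaOH per mL, leave on glass overnight at 37°C and rinse three times.

Now isolate each term. Culture on coated and bare glass in both liquids. OD600 estimates growth, and matched cell-free wells give background, since the coating may bind dye. Stain, image ten fields per condition and divide stained area by total area.

Higher coverage above blanks at similar growth means retention was limiting. The gain can be severalfold, but evidence is thin, and neither PsJN nor coated PVC has been tested. Repeat with independent cultures.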